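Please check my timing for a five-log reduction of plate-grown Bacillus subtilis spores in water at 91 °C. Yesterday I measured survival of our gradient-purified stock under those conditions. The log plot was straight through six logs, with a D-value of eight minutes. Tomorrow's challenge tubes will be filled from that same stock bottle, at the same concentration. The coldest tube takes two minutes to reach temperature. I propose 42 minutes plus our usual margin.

Your calculation holds. Reusing a D-value becomes risky when it comes from purified spores and the challenge is only lightly washed, because cruder spores withstand wet heat longer. Your curve and your challenge come from one bottle, so their purity is identical and no extra comparison is needed.

The plot is straight beyond your target, which justifies 5 × 8 = 40 minutes at temperature. Add the two-minute lag and your margin, and go ahead. Make the routine survivor count on the coldest tube, with enough spores to show five logs.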